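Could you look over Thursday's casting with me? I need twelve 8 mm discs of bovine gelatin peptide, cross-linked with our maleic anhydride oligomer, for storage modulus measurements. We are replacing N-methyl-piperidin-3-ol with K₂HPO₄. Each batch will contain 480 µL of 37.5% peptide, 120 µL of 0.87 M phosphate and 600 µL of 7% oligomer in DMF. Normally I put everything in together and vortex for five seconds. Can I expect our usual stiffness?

You should get broadly similar stiffness if you change the order of addition. That phosphate stock throws a white precipitate when it meets the peptide, and your routine would cross-link the mixture while it is still uneven, weakening the discs.

On Thursday, combine just the peptide and phosphate. Mix well for 30 s or longer, until no cloudiness remains. Then add your 600 µL of oligomer, vortex for 5 s and cast promptly. Don't save the phosphate for last, as the solid would then be dissolving mid-reaction. The supporting evidence is slim, so cast an organic-base batch alongside.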